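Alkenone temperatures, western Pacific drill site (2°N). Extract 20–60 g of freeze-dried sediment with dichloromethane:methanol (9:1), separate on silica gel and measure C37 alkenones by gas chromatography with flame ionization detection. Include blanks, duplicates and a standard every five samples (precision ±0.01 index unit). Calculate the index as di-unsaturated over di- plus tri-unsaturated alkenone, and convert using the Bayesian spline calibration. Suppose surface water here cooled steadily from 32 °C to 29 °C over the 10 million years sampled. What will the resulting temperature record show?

Your result depends on how much tri-unsaturated alkenone there is to measure, and in water this warm the algae make almost none. On the conventional linear calibration, the index rises by about 0.033 per degree and reaches its ceiling of 1 near 29 °C. The real response flattens before that, so your whole temperature range should give values of roughly 0.97 to 1.00. A 3 °C cooling that would shift the index by 0.10 in cooler water will shift it by perhaps 0.01–0.02 here, comparable to your precision. The Bayesian spline allows for the flattening, but it cannot recover information that was never recorded, and modern core tops offer almost no constraint above 30 °C.

Freeze-drying, dichloromethane:methanol and silica should treat the two ketones almost identically, provided you collect the whole fraction. The chromatograph matters more. Active surfaces in the liner and column can remove a disproportionate share of a trace tri-unsaturated peak, pushing the index towards 1, while anything co-eluting with it is counted by the nonselective detector and reads as cooling. An error of only 1% of total alkenones could rival your entire signal, and a standard with a healthy tri-unsaturated peak would not expose it. Extracting more sediment helps detection but leaves the ceiling where it is.

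Expect a nearly flat record at roughly 29–30 °C, with wide uncertainty on the warm side and perhaps a slight dip in the youngest samples. It will underestimate the early warmth and miss most or all of the 3 °C cooling, even with excellent blanks and duplicates. Report values at or near 1 as minimum temperatures, and do not read the plateau as a stable warm pool. To recover the trend, measure TEX86 on the polar fractions of the same extracts, ideally alongside foraminiferal Mg/Ca corrected for seawater composition.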